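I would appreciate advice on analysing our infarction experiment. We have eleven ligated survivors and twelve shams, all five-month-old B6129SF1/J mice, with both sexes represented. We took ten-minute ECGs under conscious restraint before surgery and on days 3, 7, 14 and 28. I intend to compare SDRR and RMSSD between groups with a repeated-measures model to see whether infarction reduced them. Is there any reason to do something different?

Your planned comparison is appropriate. The concern with restrained recordings arises in C57BL/6 mice, whose variability is already so low that infarction can barely reduce it. Your animals are C57BL/6 × 129 F1 hybrids, which typically begin three to four times higher and have room to fall by 60–80%. Their main cost is losing around half after ligation, and you already have your survivors.

Go ahead and remove artefacts and ectopic beats while blinded to group, then calculate both indices for each session. Fit group, day and their interaction, with sex as a covariate and mouse as a random effect. Log-transform the indices if the residuals call for it, and report the differences from sham with confidence intervals.

Experience is mixed across laboratories, so check and report your preoperative values in the usual baseline table, and do not assume your effect will be that large. Present mean heart rate too, without treating an unchanged rate as evidence of unchanged autonomic tone. You have no need for another strain or a new cohort.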